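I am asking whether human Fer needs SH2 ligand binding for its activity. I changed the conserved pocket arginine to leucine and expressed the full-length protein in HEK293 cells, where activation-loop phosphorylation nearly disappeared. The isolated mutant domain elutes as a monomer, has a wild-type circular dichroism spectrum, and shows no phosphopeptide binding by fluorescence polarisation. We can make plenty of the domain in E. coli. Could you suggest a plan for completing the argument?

Your mutant may have two defects. It has lost binding, but the SH2 surface that activates the kinase could also be disturbed, and your folding controls would miss that. Steps 2 to 4 matter most.

1. Identify the interface residues in a model of active Fer based on Fes. An autoinhibited template could point to the wrong surface.

2. Produce both SH2 domains with ¹⁵N. Record their ¹H-¹⁵N HSQC spectra in the absence of ligand, at the same pH, salt, temperature and concentration. Assign the backbone with ¹³C/¹⁵N material if necessary.

3. Go beyond checking that the peaks are dispersed. Work out Δδ = √[ΔδH² + (0.14 × ΔδN)²] for every residue. Take the barely moving peaks as background, and flag anything about two standard deviations higher, together with peaks that vanish.

4. Display the flagged residues on your model. A cluster limited to the pocket supports a selective loss of binding. If it reaches the interface, damage there could explain anywhere from none to all of your cell result. In that case, put other pocket substitutions through the same comparison, or see whether ligand stimulates purified wild-type Fer.

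5. Disrupt the interface independently with a bulky residue at a tight contact or a charge reversal. Verify unchanged peptide affinity, then measure activity. Start on the SH2 side, because kinase-domain mutations may harm catalysis directly. You may need to reverse adjacent charges together.

6. For a predicted salt bridge, reverse the partner's charge too. Recovered activity argues strongly that the contact matters and that the first mutant was not merely misfolded.

Should the leucine mutant affect the interface, write that Fer activity requires an intact pocket that appears coupled to it. That mutant alone would not prove a need for binding.

Bear in mind that shifts also sense nearby charge changes, so they do not demonstrate a weaker contact in full-length Fer. The precedent is just one substitution in Fes, so let your own spectra decide.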